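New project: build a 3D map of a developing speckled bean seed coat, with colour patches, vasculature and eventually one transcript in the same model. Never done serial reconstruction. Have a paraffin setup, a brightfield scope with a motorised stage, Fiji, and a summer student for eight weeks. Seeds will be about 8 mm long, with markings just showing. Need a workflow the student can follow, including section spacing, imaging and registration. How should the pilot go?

Map the colour before embedding and, if it survives, again in wax sections. Snapdragon petals can keep theirs until dewaxing, but bean coats need testing.

1. In week one, photograph six seeds from all sides, adding tissue ink landmarks. Nick the coats and vacuum-fix overnight in cold 4% paraformaldehyde.
2. In weeks two and three, dehydrate without eosin, clear, infiltrate for three days and practise cutting. Halve seeds if centres crumble. Check unstained wax sections for patches matching your photographs.
3. In weeks four and five, cut one seed transversely at 10 µm, keeping all 800 or so sections. Photograph the block face every fifth section from a fixed position.
4. Tile those sections in wax if colour shows, then dewax, stain with toluidine blue and tile, always at 4× with 15% overlap. Store spares cold, dry and RNase-free for gaps and in situ trials, photographing any colour before dewaxing.
5. In the remaining weeks, stitch, then align in TrakEM2 against the block photographs, which prevents artificial straightening. Trace veins and overlay patches from the wax images. If colour was lost or smeared, place patches using the ink and hilum.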